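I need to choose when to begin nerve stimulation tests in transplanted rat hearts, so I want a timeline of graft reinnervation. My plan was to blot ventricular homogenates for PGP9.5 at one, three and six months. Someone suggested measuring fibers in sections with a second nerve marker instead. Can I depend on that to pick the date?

A timeline from blots alone could show reinnervation that never occurred. Mouse cardiomyocytes make most myocardial PGP9.5 (UCHL1) and make more after infarction, and rat grafts possibly do likewise. Fiber measurement is the best opening choice, though check that both markers agree in your grafts. Co-stain every time point and normal hearts for PGP9.5, troponin T and tyrosine hydroxylase, with fixed exposures and isotype controls. Divide fiber area outside myocytes by myocardial area in matched regions. Label the blots total UCHL1, and schedule stimulation for when sympathetic fibers visibly return.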